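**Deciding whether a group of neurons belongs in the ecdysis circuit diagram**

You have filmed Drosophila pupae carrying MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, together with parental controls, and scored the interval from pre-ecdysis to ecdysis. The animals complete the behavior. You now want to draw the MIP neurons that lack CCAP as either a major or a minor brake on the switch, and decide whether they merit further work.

Most people would first subtract the control interval and credit the difference to the CCAP-negative cells. That assumes the CCAP cells were spared. However, CCAP-Gal80 leaves MIP-Gal4 partly active in the neurons of abdominal neuromeres 1–4 that start ecdysis. Silencing those cells delays the switch, so leakage could make a major brake look minor. The size of this bias is unmeasured.

1. Repeat the cross with Pburs-Gal80 or Burs-Gal80. The same neurons express bursicon, and these lines suppress MIP-Gal4 there.
2. Combine each Gal80 with MIP-Gal4 and UAS-mCD8-GFP, and stain for GFP and CCAP at pupal ecdysis. Spared cells should show CCAP alone, while targets retain GFP. This check matters because the preference rests on qualitative larval staining.
3. Time each Gal80 genotype beside no-Gal80 and parental controls.
4. Interpret differences with the staining in hand. Bursicon lines should leave the CCAP/MIP cells of neuromeres 8–9 silenced, so coverage changes too.

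Base the diagram on the genotype with verified protection, and label the silenced group to include those posterior cells.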